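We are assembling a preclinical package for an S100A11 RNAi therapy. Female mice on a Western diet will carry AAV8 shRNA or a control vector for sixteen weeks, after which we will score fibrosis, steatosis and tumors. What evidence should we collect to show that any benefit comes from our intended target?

Most teams would run qPCR on related genes, but that misses a protein loss. In Pten-deficient male livers, a month of S100A11 shRNA lowers S100A10 protein, although transcripts and short cultures look clean. Silencing S100A10 reduces dietary fibrosis and increases tumor number, so a similar drop in your females could exaggerate one benefit and obscure another.

Blot both proteins in seven or eight livers per arm at one month and sixteen weeks. If S100A10 falls, test its knockdown alone, since labs report opposite effects on steatosis. Credit your target only once S100A10 is preserved or restored.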